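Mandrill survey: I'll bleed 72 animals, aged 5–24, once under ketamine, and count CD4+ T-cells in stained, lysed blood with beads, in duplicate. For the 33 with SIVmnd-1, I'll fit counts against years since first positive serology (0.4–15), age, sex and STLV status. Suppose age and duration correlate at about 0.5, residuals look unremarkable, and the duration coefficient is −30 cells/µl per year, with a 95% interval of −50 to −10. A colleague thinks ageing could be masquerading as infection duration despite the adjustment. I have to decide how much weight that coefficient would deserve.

I'm comparing infected animals with other infected animals, so what matters is whether those of the same age differ enough in duration. A correlation of 0.5 leaves about 75% of the variance in duration unshared with age. It inflates the standard error by only about 15%, and the interval already includes that cost. A linear age effect therefore cannot simply pass into the duration coefficient.

Could a curved age effect leak through? Counts may fall faster in young animals and then flatten. If the standard deviations are roughly five years for age and four for duration, omitting age altogether would transfer about 0.6 of its slope to duration. Producing −30 would then require an ageing loss of about 50 cells/µl per year, or nearly 1,000 across this age range. With age included, only the unmodelled curvature remains, and it would have to be large and aligned with duration. Unremarkable residuals in 33 animals don't exclude mild curvature, but they make that much unlikely.

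I also know that first positive serology lags infection. A constant lag leaves the slope unchanged, while a variable one would usually weaken it. Gaps of a year or two are small against a 15-year span. Ketamine and capture stress can shift lymphocyte counts, but under one protocol I see no reason for that shift to track duration at a given age.

I'd give the coefficient real weight as evidence that longer infection is associated with fewer CD4+ cells independently of age. It amounts to about 300 cells/µl per decade, with an interval of 100 to 500, so the direction is firmer than the size. I'd show my colleague the age curve in the 39 uninfected animals and a refit allowing curvature, expecting little change. I'd report it as a cross-sectional association consistent with slow depletion, since I haven't followed the decline within individuals.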